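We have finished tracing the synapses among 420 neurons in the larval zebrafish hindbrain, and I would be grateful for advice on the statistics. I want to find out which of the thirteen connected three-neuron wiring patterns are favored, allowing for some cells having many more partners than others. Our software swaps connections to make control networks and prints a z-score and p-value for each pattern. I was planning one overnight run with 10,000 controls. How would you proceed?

The biggest change I would make is to budget for four runs or more. Each control is normally a modified copy of the last, so a whole night's output may represent a narrow range of wirings and make an ordinary pattern look exceptional.

Before starting, settle what "favored" means. Your software may divide each pattern's count by the total of connected triplets. Swapping changes that total too, so a pattern can take a larger share without being more numerous. Commit to one measure, and record the other as well.

Next, give each run its own seed and export all thirteen counts from every control. Check that the runs agree in histogram shape, average, standard deviation and which patterns pass. Within each, compute the autocorrelation ρ at successive lags. Your N controls are worth about N/(1 + 2Σρ) independent ones, although a stuck run can score well here.

Should the runs conflict, lengthen both the initial swapping and the swapping between controls. Building controls afresh by randomly joining connection ends, and restarting after any invalid join, avoids the dependence, but your highly connected cells will probably make that impractical. If the conflict remains, say that significance could not be determined.

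Then count the controls, b, that reach or surpass your real value, and take p = (b + 1)/(N + 1). The printed values may assume a bell curve, and without that assumption a z of 5 guarantees only about 0.04. Your resolution ends near the reciprocal of the effective number of controls.

Use a threshold of 0.05/13, and see whether the passing patterns rise and fall together across controls, because they may reflect one feature.

Finally, publish the measure, swap settings, observed-to-expected ratios, empirical p-values and their range between runs. Agreement is reassuring without proving unbiased sampling. Evidence on how common these troubles are is thin, so your own reruns are the best guide.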